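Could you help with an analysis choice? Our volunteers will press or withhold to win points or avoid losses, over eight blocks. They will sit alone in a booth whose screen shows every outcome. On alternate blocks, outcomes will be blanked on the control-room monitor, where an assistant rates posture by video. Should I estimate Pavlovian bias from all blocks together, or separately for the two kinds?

Outcomes that come and go between blocks raise the question of whether you are running two different tasks. When people stop seeing what their actions achieve, they may feel less in control, or grow wary of acting. In this task, withholding feedback can cut pressing mainly for loss cues and enlarge measured bias by about 40%, even as accuracy improves. You would then need to inspect all four conditions in each block type.

Either explanation, however, requires the participant to lose the information. Only your assistant loses it, and inside the booth the two kinds of block are identical.

Use all eight together. Compute accuracy per participant, condition and block, take bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), and model block number as usual.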